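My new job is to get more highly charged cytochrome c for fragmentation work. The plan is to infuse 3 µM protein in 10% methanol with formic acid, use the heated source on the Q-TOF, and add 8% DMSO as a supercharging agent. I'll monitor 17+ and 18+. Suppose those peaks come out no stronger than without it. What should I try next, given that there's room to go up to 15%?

Adding more would assume that the response runs in one direction, on the strength of a single physical property. But an additive that builds up in drying droplets can act on the protein as well as the droplet, and the net effect can change sign with concentration. Volatility alone can't tell me which way it will go.

Here, raising the dose could drain the very peaks I want. Watching only those two, I'd probably blame a poor spray and waste time retuning.

The particular fact to remember is that roughly 5–15% DMSO can reduce charge, even after acid has unfolded the protein. Near 15% the loss can be two or three charges. Compaction is the suggested explanation, and other labs get mixed results, so I need to see what our source does.

I'll record full envelopes at 0, 3, 8 and 15%, holding protein concentration and source settings constant. For each I'll calculate Σ(zI)/ΣI, with I the intensity at charge z. If that average falls while 14+ and 15+ grow, I'll drop DMSO, flush the line until the additive-free spectrum returns, and try 1% sulfolane, which can add about two charges. Whichever mixture I keep, I'll pick the precursors from a spectrum taken at that exact concentration.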